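When glucose oxidase is entrapped in poly(o-phenylenediamine) as the film grows on platinum-iridium wire at constant potential, dilute monomer gives a far weaker glucose sensor. Expect about 50-fold less sensitivity with 10 mM monomer than with 300 mM. Results differ between labs, however, and the opposite trend has been reported with flow-injection measurement, so check the direction in your own setup.

Dilute monomer is a common choice, and the loss is easy to miss because ascorbate blocking barely changes: films grown at either concentration stop more than 99% of the ascorbate current. A barrier test therefore passes a sensor whose interference, relative to its glucose signal, is at least 50 times worse.

The cause is not settled. Films from dilute monomer give a much lower maximum glucose current and a higher apparent Michaelis constant. They may hold less active enzyme, with the polymer hindering glucose access to it. Alternatively, they may contain a similar amount but bury it, or detect its hydrogen peroxide poorly.

Start with 300 mM monomer, which is close to saturation. Growing the film for 15 minutes at +0.7 V versus saturated calomel, in phosphate-buffered saline with 5 mg/mL enzyme, works. To save material, cut the enzyme first. At 300 mM monomer, 1 mg/mL gives about the same sensitivity and selectivity as 5 mg/mL, at the cost of roughly a quarter of the maximum current.

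To check your setup, make several electrodes at 300 mM and several at the concentration you would otherwise use, with everything else fixed. Compare their glucose calibration slopes and their ratios of ascorbate current to glucose current, with each compound at 1 mM. A lower ratio is better. If one group responds weakly, divide each electrode's glucose slope by its hydrogen peroxide slope. Even good sensors give only about 2%, so compare the groups. A lower value in the weak group points to the enzyme layer, and a similar value points to peroxide detection.

The monomer effect applies to films grown in buffered saline with 5 mg/mL enzyme and calibrated in buffer. The lowest adequate monomer concentration isn't established, nor is whether the effect carries over to other enzymes, other electrode shapes or deposition by potential cycling. Run the comparison in those cases too.

Choose the recipe by glucose sensitivity and the ascorbate-to-glucose ratio, never by blocking alone. Use 300 mM if it is clearly better in your hands, and otherwise keep your own concentration.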